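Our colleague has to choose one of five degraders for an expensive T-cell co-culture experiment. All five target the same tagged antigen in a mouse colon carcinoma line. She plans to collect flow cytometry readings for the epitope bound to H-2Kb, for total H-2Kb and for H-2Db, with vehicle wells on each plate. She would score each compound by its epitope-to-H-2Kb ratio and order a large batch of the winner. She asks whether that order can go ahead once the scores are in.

Scoring epitope per H-2Kb is customary, but it penalizes any compound that also lifts H-2Kb, so she could buy the wrong one. Degrading one antigen raises its presenting allotype's total in BMC-2 macrophages, and she should allow for that in carcinoma cells too. She should subtract stained antigen-free background, rank compounds by epitope signal against vehicle, and list total H-2Kb separately, without disqualifying any for raising it. The order should go to the strongest inducer that leaves antigen-free cells, untagged antigen and the non-presenting H-2Db unchanged.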